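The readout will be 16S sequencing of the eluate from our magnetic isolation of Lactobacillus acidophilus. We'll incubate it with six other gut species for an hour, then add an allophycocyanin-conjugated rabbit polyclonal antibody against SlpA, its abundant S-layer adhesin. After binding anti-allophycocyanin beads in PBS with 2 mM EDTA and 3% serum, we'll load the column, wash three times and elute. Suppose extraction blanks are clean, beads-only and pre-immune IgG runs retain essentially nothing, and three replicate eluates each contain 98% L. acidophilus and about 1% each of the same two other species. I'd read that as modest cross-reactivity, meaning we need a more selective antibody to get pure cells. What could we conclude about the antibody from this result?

The same two species appear in three eluates, so this looks systematic. Clean blanks argue against reagent contamination, and the empty beads-only and pre-immune runs dispose of cells sticking independently to the column, beads or rabbit IgG. Differences in 16S copy number and lysis could shift the percentages severalfold, but would not explain why those species are retained. Their recovery depends on the anti-SlpA antibody.

Does the antibody have to recognise them, though? A polyclonal could bind related surface epitopes. But it also pulls down L. acidophilus, along with anything attached, and these cells have just spent an hour together while coated in an adhesin. Neither control retains L. acidophilus, so neither would retain its passengers. Both would be empty under either explanation.

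I should check whether the amounts fit. Taking reads as a rough guide to cells, I need only one passenger per fifty target cells. An S-layer contains hundreds of thousands of subunits, so a labelled cell should carry ample beads to hold a neighbour on the column. Three washes remove free cells, but need not separate adhering pairs. EDTA weakens cation-dependent contacts and serum blocks some sticking, yet neither guarantees disruption of adhesin binding. Selective coaggregation would also give the same two partners every time.

SlpA is noncovalently attached, too, so some could be shed and settle on other species. The antibody would then capture them by recognising exactly the right protein. In either case, a more selective antibody would be expected to recover the same contaminants.

What separates these explanations is whether L. acidophilus needs to be present. I would run the same isolation on the six other species without it, at unchanged inputs, and compare absolute recovery of the two species with the full mixture by qPCR, since percentages from a nearly empty eluate would mislead. Comparable or greater recovery would support cross-reactivity, while a fall to background would point to coaggregation or transferred SlpA.

My reading is that the antibody delivers a highly pure L. acidophilus fraction by read count, but the remaining 2% does not establish cross-reactivity. I would keep it and run the mixture lacking L. acidophilus before seeking a replacement.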